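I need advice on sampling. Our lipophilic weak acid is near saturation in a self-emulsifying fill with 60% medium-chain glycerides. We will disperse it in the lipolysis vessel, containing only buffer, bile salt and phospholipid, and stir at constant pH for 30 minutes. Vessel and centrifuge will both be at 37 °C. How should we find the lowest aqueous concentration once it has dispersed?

People often worry about drug precipitating as samples cool, but your warm centrifuge takes care of that.

Seeking a minimum in a changing mixture does raise another question, because a late sample misses any fall that reverses. During digestion, fills like yours can drop from their dispersion maximum to a minimum about 5 minutes after enzyme is added. Drug enters dense oil and precipitate, then partly returns.

That sequence needs lipase to keep changing the mixture's composition, and your vessel contains none. At fixed composition, pH and temperature, any excess drug simply separates towards equilibrium, so the last value should be the lowest.

Take the ordinary endpoint sample at 30 minutes. Spin it at 9,800 g for 15 minutes, assay the supernatant, and divide by the concentration in an uncentrifuged portion to obtain the aqueous fraction.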